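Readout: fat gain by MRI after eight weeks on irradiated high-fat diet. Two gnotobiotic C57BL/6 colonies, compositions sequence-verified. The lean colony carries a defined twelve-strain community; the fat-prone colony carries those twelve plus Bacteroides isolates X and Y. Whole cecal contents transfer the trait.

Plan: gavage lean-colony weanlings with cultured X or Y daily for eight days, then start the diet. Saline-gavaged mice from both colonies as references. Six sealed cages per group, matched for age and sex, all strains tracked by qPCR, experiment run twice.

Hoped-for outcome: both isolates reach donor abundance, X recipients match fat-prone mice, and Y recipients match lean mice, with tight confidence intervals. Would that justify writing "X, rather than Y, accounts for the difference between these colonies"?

Your sentence needs X to reproduce the difference and Y to fail despite a fair chance. The obvious way for Y to fail unfairly is poor colonization, but in your hoped-for outcome it reaches donor abundance. Tight intervals around the lean value would also exclude a substantial effect hidden by noise, and six sealed cages per group, run twice, give you real replication at the cage level.

Could X's effect come from the procedure? Saline doesn't mimic eight days of bacterial dosing, but Y recipients get a comparable Bacteroides exposure and stay lean. Cross-contamination would show up in your qPCR. Separate colonies can also drift genetically or differ in maternal effects, but all your recipients come from the lean colony, so neither could explain why only those given X gain extra fat.

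The subtler issue is that adding a strain tests sufficiency, while "accounts for" describes what happens in the donor colony. In a complex community, other organisms might produce the same trait, making X dispensable. Here, though, the colonies differ by only two strains. Removing X from the fat-prone community leaves the twelve plus Y, which is your Y group, and removing Y leaves your X group. With the references, you have all four combinations. If both isolates were needed, or Y added appreciably to X's effect, X recipients should fall short of the fat-prone mice.

X might act by shifting the twelve residents, but that would be its mechanism, and your sentence makes no claim that it acts directly on the host.

So yes, that outcome would justify writing that X, rather than Y, accounts for the difference in fat gain between these colonies on this diet. Run the experiment as you've designed it.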